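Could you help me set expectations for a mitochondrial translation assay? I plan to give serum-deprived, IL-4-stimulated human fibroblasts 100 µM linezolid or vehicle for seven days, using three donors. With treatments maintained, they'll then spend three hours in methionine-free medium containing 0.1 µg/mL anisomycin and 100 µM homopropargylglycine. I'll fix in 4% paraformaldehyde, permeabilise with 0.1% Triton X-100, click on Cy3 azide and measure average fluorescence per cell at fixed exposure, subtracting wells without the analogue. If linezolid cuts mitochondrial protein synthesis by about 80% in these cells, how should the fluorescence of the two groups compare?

Let's start with who is making protein. Homopropargylglycine enters both cytosolic and mitochondrial products, and mitochondria account for only a few percent of the total. We can take a rough split of 98 cytosolic units to 2 mitochondrial units. For mitochondria to supply even 80% of our signal, anisomycin must leave only 0.5 cytosolic units, which means about 99.5% inhibition.

Now we convert the dose. With a molecular weight of 265, 0.1 µg/mL is about 0.4 µM. Half-maximal inhibition in mammalian cells lies roughly in the tens to hundreds of nanomolar, so we might block 70 to 90% of cytosolic synthesis. Near-complete shutdown normally takes tens of micrograms per millilitre. Serum deprivation lowers cytosolic translation, but hardly enough to close that gap, and the three-hour pulse lets both pools accumulate label.

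Suppose 20 cytosolic units survive. Vehicle gives us 20 plus 2, or 22, while linezolid gives 20 plus 0.4, or 20.4. That is a fall of about 7%. Even with 95% inhibition, we get about 6.9 against 5.3, a fall of only 23%. Subtracting wells without analogue cannot help, because the unwanted signal is real incorporation, and fixing before permeabilising retains those cytosolic proteins. A week of linezolid could also alter cell size or cytosolic translation enough to obscure or exaggerate such a small difference.

We should therefore expect similar fluorescence in both groups, with linezolid perhaps 5 to 15% lower, and diffuse cytoplasmic and nuclear staining. To see something approaching the 80% drop, we should raise anisomycin to roughly 30 to 50 µg/mL, start it 15 to 30 minutes before labelling, and measure within a mitochondrial mask such as TOM20. Before the seven-day experiment, we should confirm that the remaining signal is mitochondrial and disappears with acute chloramphenicol.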